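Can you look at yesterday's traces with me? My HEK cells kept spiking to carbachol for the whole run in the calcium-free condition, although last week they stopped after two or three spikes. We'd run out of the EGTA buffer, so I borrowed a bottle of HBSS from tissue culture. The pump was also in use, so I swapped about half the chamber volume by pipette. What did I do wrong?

Most likely your cells were never in calcium-free solution. The half-volume swap is enough to explain it: if you started at 2 mM calcium, about 1 mM remained even with a calcium-free replacement, which is plenty to refill the stores and sustain spiking.

The HBSS may have added to that. The standard version contains about 1.3 mM calcium, which would have left you near 1.6 mM. Check the label for calcium chloride. Even the calcium-free version has no EGTA to mop up carryover, and usually lacks magnesium too. Last week's two or three spikes are what I'd expect with calcium properly removed.

For the repeat, make your usual HEPES saline without calcium, keep 1 to 2 mM magnesium, add 0.5 to 1 mM EGTA and readjust to pH 7.4. If there is no EGTA to be had, nominally calcium-free saline usually works with thorough washing, though rundown may be slower. Pipetting is fine, but do four or five nearly complete exchanges, gently against the wall, leaving a film over the cells. Make up the carbachol in the same buffer and add it after a fixed minute or two, since a long wait drains the stores.

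Once the spikes stop, add back calcium to 2 mM free with carbachol still present. A returning response shows that the cells are healthy and depended on entry. If they never stop, remake the buffer and check the carbachol dilution against last week's, since gentler stimulation can drain the stores more slowly.

Keep yesterday's traces, but relabel them as incomplete calcium removal and leave them out of the calcium-free group.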